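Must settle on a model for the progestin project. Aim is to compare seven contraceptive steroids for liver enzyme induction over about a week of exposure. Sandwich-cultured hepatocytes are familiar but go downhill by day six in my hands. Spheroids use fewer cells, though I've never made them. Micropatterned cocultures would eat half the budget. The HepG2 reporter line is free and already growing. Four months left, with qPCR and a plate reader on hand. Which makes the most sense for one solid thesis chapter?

I'd use primary human hepatocyte spheroids, which stay inducible well beyond a week. HepG2 reporters only show receptor activation, and cocultures cost too much. Your free line can help choose concentrations, but may misrank maximum induction, possibly because hepatocytes clear steroids faster, so take the ranking from the spheroids.

1. Buy a spheroid-qualified lot, seed 1,500 cells per well in round-bottom ultra-low-attachment 96-well plates, and allow five to seven days for compaction.
2. Pilot with 10 µM rifampicin, pooling about eight spheroids per RNA sample.
3. Test five concentrations per steroid for seven days, redosing every two days, ideally in three donors.
4. Measure CYP3A4, CYP2B6 and CYP2C9 by qPCR, because some contraceptive steroids, notably gestodene, inactivate CYP3A4 and mask induction in activity assays. Check ATP in parallel wells.

If rifampicin induction isn't reproducible by week five, switch to 72-hour exposures in your sandwich cultures. That standard design still makes a solid chapter.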